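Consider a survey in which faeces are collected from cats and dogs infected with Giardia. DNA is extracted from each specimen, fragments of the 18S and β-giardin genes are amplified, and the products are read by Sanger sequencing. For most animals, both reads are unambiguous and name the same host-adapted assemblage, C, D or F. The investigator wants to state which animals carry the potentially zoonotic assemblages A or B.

Start with a specimen containing F and B. If their templates multiply by factors f and b per cycle, then after n cycles, approximately:

B/F in the product = starting B/F × (b/f)ⁿ.

Poorer priming of B therefore compounds. Sanger sequencing shows mainly the dominant product, so a mixture can give a clean F trace. A second assay with a similar preference gives F again. Since 18S and β-giardin both often miss B, their agreement is expected with or without it.

Excluding B thus requires an assay with different preferences, and the rules follow:

1. Run glutamate dehydrogenase (GDH) on every specimen, despite its low yield. Consider adding assemblage-specific PCRs.
2. Score "yes" when any locus reliably shows A or B, repeating surprising results.
3. Score "no", meaning none detected, only when assays able to reveal both in mixtures have worked.
4. Score everything else "undetermined", and report that count beside the minimum zoonotic frequency.

Evidence on these preferences is limited, and b and f depend on the primers, so test your panel on known DNA mixtures.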